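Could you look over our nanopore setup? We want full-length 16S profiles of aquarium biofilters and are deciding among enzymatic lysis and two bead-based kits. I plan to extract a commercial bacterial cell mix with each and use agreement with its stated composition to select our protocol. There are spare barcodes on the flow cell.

Spend those barcodes on another manufacturer's whole-cell mix, and prepare both mixes in duplicate by all three methods. A lone reference can make sound methods look poor. With V4 reads, ATCC's MSA2002 can exceed 30% *Bacillus* against a predicted 6%, in one lot anyway, while the same methods recover Zymo's mix fairly well. Full-length reads may behave differently, so inspect your own profiles for a large error common to every method. If one mix shows that, note it in your results and select your starting protocol on the other. If neither does, select on both.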